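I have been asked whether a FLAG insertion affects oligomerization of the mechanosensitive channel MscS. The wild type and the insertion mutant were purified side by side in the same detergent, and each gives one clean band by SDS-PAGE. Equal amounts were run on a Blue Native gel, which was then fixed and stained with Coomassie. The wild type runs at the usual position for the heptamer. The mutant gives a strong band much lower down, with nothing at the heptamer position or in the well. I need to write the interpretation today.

I should read this gel at face value and report that the purified mutant is mainly a smaller species, with no detectable heptamer under these conditions.

I would hesitate if the bands came from a native immunoblot. There, an insertion can spoil an important epitope and neighboring subunits can cover others, so even a polyclonal serum may show a small form while missing the complete channel. An antibody to the tag can miss it as well. I would then want both probes and a separate functional assay before blaming assembly.

These lanes, however, contain purified protein stained with Coomassie. The dye needs no particular epitope, so a substantial heptamer population would be visible. The loads and detergent match, and the mutant has plainly entered the gel. Antibody checks would address a problem that this experiment does not have.

I will write that the insertion impairs formation of the heptamer or its stability in this detergent. That statement concerns the purified protein, and I can send it with the gel image as it stands.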